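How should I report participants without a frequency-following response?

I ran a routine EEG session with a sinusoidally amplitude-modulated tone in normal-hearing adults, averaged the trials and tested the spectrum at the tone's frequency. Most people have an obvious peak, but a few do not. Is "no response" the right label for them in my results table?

Check the sidebands before labeling anyone. Your stimulus also contains the carrier plus and minus the modulation rate, and following either is a real frequency-following response. Normal listeners sometimes show that without a detectable carrier, though there is little evidence on how often.

Rescore everybody, including those who already passed. Take those three frequencies, remove any on power-line harmonics, and compare each with its local noise floor, dividing 0.05 by the number tested. One significant peak is enough. Report where it appeared, and label the remaining people "not detected," which is no diagnosis of hearing loss.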